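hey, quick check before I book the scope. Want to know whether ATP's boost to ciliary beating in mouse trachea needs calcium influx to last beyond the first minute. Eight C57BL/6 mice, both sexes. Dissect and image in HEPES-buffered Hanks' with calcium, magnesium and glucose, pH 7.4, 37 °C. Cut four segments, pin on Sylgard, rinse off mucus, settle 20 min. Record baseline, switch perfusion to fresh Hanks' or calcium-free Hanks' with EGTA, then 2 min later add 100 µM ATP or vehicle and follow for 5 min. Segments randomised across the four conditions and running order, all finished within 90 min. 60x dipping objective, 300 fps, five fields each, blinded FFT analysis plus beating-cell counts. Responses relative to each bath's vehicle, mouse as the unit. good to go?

The comparison we need is whether beating rises in both baths and then fades sooner without external calcium. ATP acting on P2Y receptors releases stored calcium first, while influx can sustain the response, so five minutes of recording covers the relevant phases.

Could EGTA drain the stores before ATP arrives, making a release defect look like an influx requirement? Prolonged exposure could, but two minutes is short, and the early response gives us a built-in check. If the initial rise survives and the plateau disappears, depleted stores are an unlikely explanation. Conversely, two minutes of perfusion with a chelator should be enough to lower free calcium at a rinsed, exposed surface.

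Calcium removal also loosens cell junctions and may shift basal beating. However, total exposure is only about seven minutes, the calcium-free vehicle segment follows the same course, and beating-cell counts would reveal cilia stopping or cells being lost. Switching perfusion in every group likewise accounts for flow stimulating the cilia. Surface enzymes will break down some ATP, but 100 µM in the bath is a generous supply for such a short recording, so running out of agonist is unlikely to explain a fade.

Then we have the tissue and optics. HEPES-buffered Hanks' with glucose should hold pH and support the epithelium for 90 minutes, and randomised order spreads any rundown across conditions. Mouse cilia at 37 °C beat at roughly 10 to 30 Hz, so 300 frames per second is ample. A couple of seconds per field gives roughly half-hertz resolution, leaving time to visit five fields and still separate the first minute from the later ones.

I would go ahead as planned. I'm fairly confident that the remaining risks are small or would be visible in the controls we already have. A preserved early rise followed by a return towards vehicle only in the calcium-free bath would support a need for influx to sustain the boost, while a persistent rise would argue against it.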